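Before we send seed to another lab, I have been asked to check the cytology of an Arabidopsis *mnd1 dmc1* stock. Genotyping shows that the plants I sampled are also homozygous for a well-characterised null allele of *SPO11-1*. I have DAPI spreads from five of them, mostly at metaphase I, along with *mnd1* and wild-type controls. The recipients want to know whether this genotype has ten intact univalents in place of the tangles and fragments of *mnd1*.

Can I trust a whole-looking univalent here? I would hesitate if the plants made meiotic double-strand breaks and might fail to mend them. In that case, cohesion can probably keep the pieces against the sister chromatid, and the judgement has to wait for anaphase II.

These plants, however, have no functional SPO11-1, so the programmed breaks are never made. The fragmentation in *mnd1* comes from those breaks. There are no resulting pieces for cohesion to conceal, and the metaphase I slides will answer the question.

I will take well-spread cells from each plant, count univalents and bivalents, and note any tangles or fragments. The wild type should show five bivalents, and *mnd1* will confirm that I can recognise damage in these preparations. I will report the fraction of cells with ten intact univalents for each plant. Any uneven sharing of whole chromosomes at anaphase I is expected.

If the slides look as predicted, the shipping note will say that the chromosomes are intact because breaks do not form. No further spreads are needed.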